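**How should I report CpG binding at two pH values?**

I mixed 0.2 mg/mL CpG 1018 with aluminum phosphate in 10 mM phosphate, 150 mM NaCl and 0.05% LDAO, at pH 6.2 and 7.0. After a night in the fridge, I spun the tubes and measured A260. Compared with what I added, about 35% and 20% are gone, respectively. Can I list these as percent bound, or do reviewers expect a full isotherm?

First find out whether CpG disappears without the aluminum. Your adjuvant is negatively charged and should bind very little, whereas 0.05% LDAO can pull CpG out of solution by itself. The likely mechanism is precipitation by protonated detergent, which can happen at pH 7 in your salt with nothing visible. Not every lab finds this, so try it yourself.

At each pH, make replicate adjuvant-free tubes with no LDAO, any level your antigen would carry in, and 0.05%. Refrigerate and spin as before, then read against matched blanks. Concentration in mg/mL is A260/(25.6 × path length in cm), and recovery is that concentration divided by the no-LDAO value.

The no-LDAO tube matters most. A control in your usual buffer can lose CpG too and conceal the problem.

If recovery is incomplete, reduce or remove the detergent until it is complete within error. Then add adjuvant and report 1 − supernatant/control. An isotherm is only worth fitting after that, because a smooth curve does not prove adsorption.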